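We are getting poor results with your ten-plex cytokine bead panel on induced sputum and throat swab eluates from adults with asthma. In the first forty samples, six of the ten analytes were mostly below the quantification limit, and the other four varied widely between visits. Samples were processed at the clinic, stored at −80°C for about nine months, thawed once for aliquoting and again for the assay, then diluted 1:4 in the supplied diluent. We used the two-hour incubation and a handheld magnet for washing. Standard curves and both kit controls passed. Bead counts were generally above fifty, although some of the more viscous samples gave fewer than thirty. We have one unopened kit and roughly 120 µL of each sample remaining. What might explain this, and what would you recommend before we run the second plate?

The likeliest explanation is that low cytokine concentrations are being diluted out of range, with mucus interference adding variability. Please keep the second kit sealed until you've run a small pilot, as passing controls don't establish performance in these sample types.

Many cytokines are scarce in sputum and scarcer in throat swabs, so 1:4 may be too dilute. Viscous samples also clump beads, which fits your low counts. Spin at 10,000 to 16,000 g for ten minutes at 4°C and load only the supernatant. Leave the plate on the magnet for two minutes before each decant, and treat counts below about 35 as unreliable.

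Next, ask the clinic whether the sputum was treated with DTT, which can impair detection of some cytokines. If so, the standards need the same final concentration. Check processing delays and elution volumes too, as uneven collection could explain much of the variation between visits, alongside real changes in asthma activity. Storage and thawing may have contributed, but I'd rank them lower. Make single-use aliquots at the next thaw.

For the pilot, use leftover reagents if still in date, or a few wells of the new kit with fresh standard reserved for the main run. Test a pool of each sample type neat, 1:2 and 1:4, with and without a known spike, in duplicate. Incubate overnight at 4°C with shaking if your protocol allows it. Recovery of about 70 to 130% with low native readings means the analyte is scarce in that pool, whereas poor recovery that improves with dilution indicates interference. Swabs can retain some proteins more than others, which spiking the eluate won't reveal, so also process a spiked aliquot with and without an unused clinic swab and compare each analyte. Use the least dilution that recovers well. At 50 µL per well, duplicates at 1:2 consume 50 µL, so take no more than 20 µL per sample for pools.

If the six analytes remain unquantifiable, move your priority targets to a high-sensitivity assay or report detection frequencies. Analyse sputum and swabs separately, and keep each participant's visits on one plate, without combining results from the old and new conditions.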